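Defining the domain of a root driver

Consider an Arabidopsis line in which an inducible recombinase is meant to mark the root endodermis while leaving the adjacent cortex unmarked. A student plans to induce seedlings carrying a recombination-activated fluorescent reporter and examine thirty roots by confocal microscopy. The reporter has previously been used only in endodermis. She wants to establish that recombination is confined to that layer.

The claim concerns the cortex, where this reporter has never been seen working. In the mouse olfactory bulb, one reporter consistently hides captured neurons beside brightly labeled ones. Should anything similar occur in roots, thirty seedlings would give the same misleading picture.

The student should activate the reporter with a driver known to recombine in cortex, then image at her usual settings. Clear cortical signal would make a dark cortex in her experiment meaningful. Failing that, she should repeat the original induction, with the original driver, using a reporter that displays cortex before calling the line endodermis-specific.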